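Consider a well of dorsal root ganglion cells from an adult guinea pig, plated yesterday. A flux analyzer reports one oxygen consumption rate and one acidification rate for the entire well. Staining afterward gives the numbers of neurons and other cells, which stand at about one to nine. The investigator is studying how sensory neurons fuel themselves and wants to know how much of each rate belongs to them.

After background subtraction, either rate is a sum, M = Nn + Gg, where N and G count neurons and other cells, and n and g are their rates per cell.

Counts alone cannot give the non-neuronal share, Gg/M. The neurons are enormous, so n may vastly exceed g. Guessing g from the glycolytic reputation of glia can greatly overstate it, so it must be measured.

Adhesion makes that possible. Shortly after plating on uncoated plastic, wash sister wells repeatedly, dislodging neurons while the other cells stay. Assay them alongside mixed wells the next day, and confirm by staining that many non-neuronal cells, H, remain. Their rate is W = Hg. Substituting g = W/H gives:

Non-neuronal share = (W/M) × (G/H).

Evaluate this for each readout, at baseline and under stimulation. If it is too small to explain the effect being studied, purification is unnecessary.

Leftover neurons inflate W, and the derivation assumes that retained cells represent those in mixed wells. Limited evidence from rats suggests that both shares can be minimal, but guinea pigs require their own measurement.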